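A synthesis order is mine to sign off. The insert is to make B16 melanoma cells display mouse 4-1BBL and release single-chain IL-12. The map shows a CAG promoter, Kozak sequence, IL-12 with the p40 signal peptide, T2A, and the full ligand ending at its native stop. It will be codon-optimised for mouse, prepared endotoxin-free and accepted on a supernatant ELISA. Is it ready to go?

Reading the map as a ribosome would, I make something for export and then, on the same pass, a type II membrane protein. I can't assume that the second starts with a clean slate. Such a protein can be lost from the surface when it trails a secreted partner, possibly because the machinery is still set for export when its N-terminus needs to stay inside. That explanation is only a guess.

The outcome for these two is known, though. Behind IL-12, 4-1BBL is barely displayed, and the cytokine comes out much as usual. Our acceptance test would pass a plasmid that does half its job. I see why the ligand was put last, since that keeps its receptor-binding end native, but a native end is no use unless it reaches the outside.

I'll return the order with the ligand moved to the front. It goes directly after the Kozak sequence, with its own signal anchor, no extra signal peptide and no stop. T2A comes next, and we live with the remnant. IL-12 goes last, with the p40 signal peptide and the final stop. I'll also change the acceptance test to require both ELISA and flow cytometry on intact cells at about 48 hours, alongside separate plasmids at equal total DNA mass.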